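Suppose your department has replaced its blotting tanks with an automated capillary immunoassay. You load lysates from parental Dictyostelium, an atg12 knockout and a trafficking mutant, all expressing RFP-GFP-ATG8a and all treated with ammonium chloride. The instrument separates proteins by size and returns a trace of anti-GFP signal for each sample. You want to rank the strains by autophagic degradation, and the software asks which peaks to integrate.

Many of you would type in 27 kDa, for free GFP. You might then integrate bare baseline in every capillary and conclude that the strains are alike. These cells can remove ATG8a and leave RFP and GFP attached to each other, and changing the instrument does not change what is in the lysate.

Look instead for the cleaved pair near 54 kDa and the uncut reporter near 70. Apparent sizes can shift in capillaries, so identify the peaks with antibodies. Both should react with anti-RFP, while only the larger should react with anti-ATG8a. The smaller should also shrink in the atg12 knockout, though it need not vanish. Do check this, because the evidence for the pattern is narrow and your linker may behave differently.

Now subtract the baseline and divide the area of the cleaved pair by the summed areas of both anti-GFP peaks. Use that fraction as a relative index among strains treated alike. Should an autophagy-dependent free GFP peak appear, add it to the top and bottom of the fraction. A flat trace there is compatible with a working assay.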